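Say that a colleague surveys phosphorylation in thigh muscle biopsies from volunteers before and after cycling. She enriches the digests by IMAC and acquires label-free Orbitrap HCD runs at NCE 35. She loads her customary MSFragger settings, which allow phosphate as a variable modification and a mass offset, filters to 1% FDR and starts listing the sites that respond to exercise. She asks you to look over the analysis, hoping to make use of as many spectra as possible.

Review: Redo the search before comparing time points. NCE 35 knocks off much of the phosphate, and although her hybrid settings cover both retention and loss, a fully labile search should match about 15% more phosphopeptide spectra. She should delete variable phosphate and use labile mode with offsets of 0, 79.96633, 159.93266 and 239.89899 Da on S, T and Y. Extra matches need not mean extra sites, so she should localize separately with PTMProphet and compare confident site counts with her first search. If none are lost, she should build the exercise comparison on the new results.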